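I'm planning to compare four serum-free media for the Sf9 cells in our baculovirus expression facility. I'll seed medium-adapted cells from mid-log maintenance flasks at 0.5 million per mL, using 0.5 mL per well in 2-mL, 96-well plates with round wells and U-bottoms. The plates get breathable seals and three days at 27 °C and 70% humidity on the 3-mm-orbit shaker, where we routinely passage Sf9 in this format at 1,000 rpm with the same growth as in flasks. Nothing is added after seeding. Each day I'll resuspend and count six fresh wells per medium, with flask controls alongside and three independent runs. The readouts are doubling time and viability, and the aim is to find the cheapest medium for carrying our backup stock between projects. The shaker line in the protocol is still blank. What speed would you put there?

On a 3 mm orbit, narrow round wells need a high speed to get the liquid swirling and keep the cells off the bottom. A speed borrowed from flasks would risk settling and poor oxygen supply, while going much faster than necessary would risk wetting the seal. You already have the most useful evidence about where to sit between those limits, because your Sf9 cells grow as well as they do in flasks at 1,000 rpm in this format on this shaker.

The new variable is the medium. Serum-free insect media generally contain a poloxamer to protect against shear, and that surfactant also affects wetting and foaming, so the four may move a little differently in the wells. With only 0.5 mL in a 2 mL well and no sparging, though, there is plenty of headroom and little reason to expect much bubble damage. If one medium did suffer only in plates, your flask controls would show it.

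The breathable seal lets water out as well as oxygen in, but three days at 27 °C and 70% humidity should cause only modest loss, and it should be similar across the media. Counting fresh wells each day means that sampling won't lower the volume and change the mixing in the wells you count later. Oxygen demand doesn't worry me either. At about one doubling a day, you should finish near 4 million cells per mL, which is an ordinary density for Sf9. The cells are already adapted, and nothing goes in after seeding that would make them more fragile.

I'm confident that your routine setting will give a fair comparison for choosing a backup stock medium. Put 1,000 rpm on the 3 mm orbit in the protocol and run it as planned.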